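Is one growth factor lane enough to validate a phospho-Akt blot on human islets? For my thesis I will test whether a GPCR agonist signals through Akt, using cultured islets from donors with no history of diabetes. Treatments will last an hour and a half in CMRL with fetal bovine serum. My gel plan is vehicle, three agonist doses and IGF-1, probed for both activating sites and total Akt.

If that gel came back flat, you might conclude that the blot or the agonist had failed, and be wrong. In serum-cultured human islets, IGF-1 by itself can leave Thr308 and Ser473 close to vehicle at your time point. Pairing it with the insulin sensitizer MSDC-0160 raises both. Why is unknown, and not every lab sees the same thing, so verify it in your hands.

Add two lanes so that you have vehicle, IGF-1, MSDC-0160 and both. Use 150 islets per condition in 1 mL of serum-containing medium with 5 mM glucose for 90 minutes, and pilot doses for a rise at both sites. Sonicate in lysis buffer with phosphatase and protease inhibitors. Take phospho-Akt over total Akt, compare within a donor, and repeat in several donors. Check that LY294002 pretreatment removes the rise.

When neither IGF-1 lane rises, test the ligand and blot on a responsive cell line. When IGF-1 alone rises reproducibly, your single lane is enough. When only the combination rises, validate your thesis blots with the combination.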